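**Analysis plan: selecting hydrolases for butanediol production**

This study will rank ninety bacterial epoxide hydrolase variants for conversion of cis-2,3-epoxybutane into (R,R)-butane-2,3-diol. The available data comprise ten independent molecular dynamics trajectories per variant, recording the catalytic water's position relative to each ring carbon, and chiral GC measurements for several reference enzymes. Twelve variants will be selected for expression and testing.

Each reacting carbon carries only a methyl substituent. Bulky or conjugating groups would warrant transition-state calculations, because they introduce late clashes and alignment effects that classical dynamics misses. None is present, so standard near-attack conformation counting will be used.

Frames meeting fixed distance and angle criteria will be assigned to their product, and enantiomeric excess estimated as (N_RR − N_SS)/(N_RR + N_SS). Replicates will supply uncertainties, and reference enzymes will check the setup. The twelve highest-ranking variants with frequent reactive frames will proceed to assay.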